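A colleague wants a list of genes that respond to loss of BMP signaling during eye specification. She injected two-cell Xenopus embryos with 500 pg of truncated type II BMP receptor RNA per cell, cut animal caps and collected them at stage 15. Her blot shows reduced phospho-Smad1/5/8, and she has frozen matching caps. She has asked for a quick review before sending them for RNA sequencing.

Sequencing should wait for a phospho-Smad2 blot. This receptor can remove most Activin/Nodal signaling while leaving about half of BMP activity. Losing both promotes retina in caps, so her list could credit BMP with genes that need both changes.

She should inject 0, 30, 60, 125, 250 and 500 pg per cell, ideally in three clutches, and blot stage 15 caps for both phospho-Smads, both total Smads and a loading control. Remaining activity is the treated phospho-Smad/loading ratio divided by the control ratio, provided total Smads hold steady. The right dose inhibits BMP most while keeping phospho-Smad2 within control variation. There may be none, in which case she must switch reagents or label the list as dual inhibition.

She can then sequence control, inhibitor, 100 µM SB431542 and combined groups. Laboratories disagree about this cross-inhibition, so her own blots should decide.

Any follow-up outside frog caps needs a comparison with and without Activin/Nodal inhibition, because sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.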